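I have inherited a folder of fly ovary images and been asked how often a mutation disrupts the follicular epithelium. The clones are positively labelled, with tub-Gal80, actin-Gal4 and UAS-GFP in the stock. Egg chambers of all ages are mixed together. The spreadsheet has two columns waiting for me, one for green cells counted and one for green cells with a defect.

A cell becomes green whenever Gal4 escapes repression. Recombination achieves that by removing Gal80, but from stage 6 it can apparently happen with Gal80 still present, probably because the actin driver gets too strong. Simply filling in these columns could dilute the phenotype: if a third of my green cells are non-mutant, complete penetrance reads as two thirds.

So I will add a stage column and base my answer on chambers younger than stage 6. Older ones get labelled "genotype uncertain". The leak is poorly documented, so I will also image matched flies without FLP to see where ours begins.

For older chambers I need new clones, marked by absence of ubiquitin-driven nuclear GFP. That brings its own trap, since injured cells can look healthy yet lose both GFP and antibody staining. I will tease ovarioles apart with needles, fix before pipetting, seek twin spots, and reject patches with condensed DNA and diffuse nuclear signal. Identically handled ovaries incapable of making clones will show me what my own handling produces.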